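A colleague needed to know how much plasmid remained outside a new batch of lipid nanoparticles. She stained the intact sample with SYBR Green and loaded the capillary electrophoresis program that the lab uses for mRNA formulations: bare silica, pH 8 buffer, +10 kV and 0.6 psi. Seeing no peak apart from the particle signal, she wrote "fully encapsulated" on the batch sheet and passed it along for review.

The trace cannot support that entry. Those settings resolve free mRNA, but free plasmid travels with the DNA-loaded particles, which also take up stain. Any unencapsulated DNA would be buried in their signal.

She should suppress electroosmotic flow with a one-minute rinse of dynamic neutral coating, then rerun at −10 kV with 0.6 psi forward pressure. Reversing the polarity in the coated capillary brings free DNA to the detector well ahead of the particles. Before revising the sheet, she should add plasmid to an aliquot and confirm that the early peak grows proportionally.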